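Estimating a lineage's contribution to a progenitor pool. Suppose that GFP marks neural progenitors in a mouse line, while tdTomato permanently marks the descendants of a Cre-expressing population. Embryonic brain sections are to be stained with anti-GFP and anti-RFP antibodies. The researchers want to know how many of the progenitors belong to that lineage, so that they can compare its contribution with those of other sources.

Red-stained green cells comprise true lineage members plus any falsely labeled progenitors. Their count therefore gives lineage size only if GFP alone yields no red. One goat anti-EGFP and rabbit anti-RFP combination violates that condition in cortical cultures, although dsRed cells stay red-only. Sections with tdTomato might or might not be affected. To expose the false term, stain GFP-only sections with every antibody and image at the experimental settings. If they turn red, change combinations and retest. Calculate the lineage's contribution once they show no red and tdTomato-only sections stain cleanly.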